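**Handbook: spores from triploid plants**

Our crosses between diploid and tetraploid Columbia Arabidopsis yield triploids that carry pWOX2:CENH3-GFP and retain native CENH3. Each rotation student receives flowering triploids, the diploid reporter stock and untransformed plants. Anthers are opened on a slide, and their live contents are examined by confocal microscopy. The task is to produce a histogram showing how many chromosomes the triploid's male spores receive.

1. **Confirm the stock.** WOX2 is the promoter validated for this job. The 35S promoter gives no gametophytic signal, and LAT52 gives too much. Native CENH3 must remain because the C-terminal fusion cannot do its work.

2. **Pass over the youngest cells, however clear they look.** Meiocytes, tetrads and newly released spores typically have a green autofluorescent dot that mimics a centromere, even in untransformed plants. It is lost at the mid-uninucleate stage, and WOX2 labeling arrives only at the late uninucleate stage. Including young cells can create a false peak at one.

3. **Calibrate with two bud series.** Image the diploid reporter and untransformed plants without changing settings. Find where the untransformed spores have lost their dot and the reporter spores have distinct nuclear dots. Do this yourself, because outcomes elsewhere have been mixed and the window may not hold everywhere.

4. **Score only late uninucleate spores.** Recognize them by their enlarged size, vacuole and single decondensed nucleus. Leave out dividing cells, whose doublets inflate counts. After division, diffuse vegetative labeling and condensed generative and sperm nuclei make scoring unreliable.

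5. **Section the entire nucleus optically.** A single plane misses centromeres. Aim for three replicates of 100 or more spores, and mark especially large or bright dots, which probably contain more than one centromere.

6. **Plot the triploid beside the diploid.** Expect five dots in the large majority of diploid spores and four in most of the remainder. The triploid should give a broad distribution peaking at seven to eight. Spores with fourteen or fifteen dots are probably unreduced.

7. **Treat low counts cautiously.** Once staging is right, errors tend to remove dots, so the histogram combines real variation with undercounting. Before reporting chromosome loss, examine meiosis II spreads and inspect tetrads for micronuclei.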